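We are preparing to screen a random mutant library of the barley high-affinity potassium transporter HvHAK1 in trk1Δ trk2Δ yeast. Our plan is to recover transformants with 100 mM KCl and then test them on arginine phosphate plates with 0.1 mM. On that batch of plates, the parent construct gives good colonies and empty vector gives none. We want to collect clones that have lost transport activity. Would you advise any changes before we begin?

A rescue assay can identify defective clones only where the working parent grows and the empty vector does not. With proteins poorly suited to uptake, very low potassium breaks that condition. Full-length hERG is an example, needing about 5–10 mM KCl, just short of what lets the host grow unaided. Reports on that range conflict, so it has to be verified in each lab.

You have a high-affinity transporter, and your controls already separate on the intended plates. Go ahead at 0.1 mM. Moving towards the host's threshold would invite background growth and could conceal partial defects.

1. Array the transformants and grow them with 100 mM KCl.
2. Wash thoroughly, then spot equal cell densities onto 0.1 mM and 100 mM plates.
3. Include parent and vector on every plate to check that the separation holds.
4. Keep clones that fail at 0.1 mM but grow normally at 100 mM.
5. Recover their plasmids, retransform fresh cells to confirm the defect, and sequence the inserts.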